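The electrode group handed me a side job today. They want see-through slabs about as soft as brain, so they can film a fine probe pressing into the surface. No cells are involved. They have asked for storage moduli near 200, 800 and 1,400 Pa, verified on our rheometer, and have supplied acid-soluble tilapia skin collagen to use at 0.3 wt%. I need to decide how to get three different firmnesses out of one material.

Although these slabs are for mechanical testing, the chemistry for clear culture gels should serve. I will crosslink the pH 3 collagen directly with EDC, adding one mole of NHS for every ten of EDC. Borrowing the usual one-to-two coupling proportion would cost me the smooth dose response I need to hit specified values. Neutralizing would invite fibrils and haze the video.

The usable span is about 22–100 mM EDC. Near 10 mM I would have no stable slab, and past 100 mM the stiffness just levels out. My first guesses are therefore 24, 51 and 94 mM final EDC, with 2.4, 5.1 and 9.4 mM NHS.

I will mix on ice with identical NaCl in each tube, spin briefly in the cold, and cast 2 mL per 35 mm dish. They can set overnight at 25 °C before six 40-minute PBS washes.

Those guesses are interpolations for readings at 37 °C. I will measure 22, 50 and 100 mM slabs at the filming temperature and correct the doses. Matching modulus will not establish that they tear like brain.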